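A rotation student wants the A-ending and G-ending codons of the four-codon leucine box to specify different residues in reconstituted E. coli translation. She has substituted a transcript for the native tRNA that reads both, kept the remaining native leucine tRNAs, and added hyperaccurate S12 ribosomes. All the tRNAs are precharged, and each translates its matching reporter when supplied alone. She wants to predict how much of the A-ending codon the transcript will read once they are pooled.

Each charged tRNA delivers residues at rate kc, its efficiency at that codon times its concentration. Its share is therefore kc/Σkc, which solo tests cannot establish.

Native modifications probably raise k enough to offset a mismatch. Hyperaccurate ribosomes suppress third-position G:A terms (anticodon base first), but C:A survives, so the native G-ending reader remains a strong rival.

Shrink that term by making every competitor a transcript, keeping those ribosomes. Evidence on hybrids is limited, so measure the shares: pool equal amounts carrying distinct leucine isotopologues, translate without free leucine or its synthetase, and divide each overlap-corrected peptide peak by their sum.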